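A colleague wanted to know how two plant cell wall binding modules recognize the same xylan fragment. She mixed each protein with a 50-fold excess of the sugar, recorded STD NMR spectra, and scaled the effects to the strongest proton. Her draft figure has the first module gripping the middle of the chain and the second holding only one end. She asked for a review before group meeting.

The figure needs one more comparison. Exchange between free and bound states can broaden a central contact until its STD disappears, even at this excess. Scaling then promotes a surviving end residue to 100%.

She should overlay each unfiltered off-resonance spectrum on that of the free sugar, matching buffer, field and temperature, and compare every assigned signal's width and height. If a module severely broadens particular protons, she should withdraw its percentages, mark those protons as probably involved, and separately mark those with clear STD. Together they may show that both middle and end participate.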